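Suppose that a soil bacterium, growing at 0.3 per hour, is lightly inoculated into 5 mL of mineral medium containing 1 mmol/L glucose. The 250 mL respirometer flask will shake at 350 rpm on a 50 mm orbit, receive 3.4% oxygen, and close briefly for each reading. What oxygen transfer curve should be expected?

The culture draws on a small, periodically isolated reserve. When consumption lowers such a reserve appreciably, delivery weakens as demand grows. This is probably one reason why cultures under lean gas round into their transfer plateau over hours.

That requires substantial demand, however. Complete oxidation of this glucose takes only 6 mmol of oxygen per litre, so uptake cannot much exceed 0.3 × 6 = 1.8 mmol/L/h. The flask can deliver roughly 20. Both headspace and dissolved oxygen will stay near their starting values, and the culture will never approach the ceiling.

Expect an ordinary exponential rise, followed by a fall when the glucose runs out, with no transfer plateau.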